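Someone testing T cells would reasonably suppose that presenting cells, which show them protein fragments, display none of a protein until fed it. With the body's own proteins, however, unfed cells can stimulate strongly, probably by using their own copy. Feeding barely improves on this, and a good T cell receptor gets rejected.

More broadly, a working component can fail any test that demands a rise over a baseline the system has already lifted. Keep this in mind when validating constructs.

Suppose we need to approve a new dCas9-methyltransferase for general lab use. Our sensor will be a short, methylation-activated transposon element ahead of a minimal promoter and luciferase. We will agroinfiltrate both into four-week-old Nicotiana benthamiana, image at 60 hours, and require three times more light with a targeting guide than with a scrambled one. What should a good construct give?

This pass mark assumes that the host contributes little, since any contribution pushes the ratio towards one. The scrambled patch is our unfed cell, and the plant's methylation machinery is its internal supply. A good construct may thus show no increase and be thrown away. Such a sensor can glow without editing, probably through host methylation, though direct evidence is lacking. Establish whether it is already switched on before judging the enzyme:

1. Target the sensor with the demethylase dCas9-TET1, trying central and terminal guides individually.
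2. Include scrambled guides, dead TET1 and dCas9 alone within leaves. Dimming unique to targeted, active TET1 indicates that existing methylation sustains the signal.
3. Bisulfite-sequence the sensor from scrambled and targeted patches.
4. If it appears saturated, assess the construct in budding yeast, which has no native methylation. Measure the added marks directly, since the sensor may need plant regulators.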